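Dear Mira,

Ion-conductance microscopy is meant to measure height with a hovering pipette. But the hovering gap shrinks over strongly charged surfaces, so a weakly charged film on a highly charged support looks thicker than it is.

Similarly, lung cultures are compared on how quickly nanoparticles cross them, although they build different depths of surface liquid. A deeper layer possibly delays arrival, making the cells themselves seem slow. Each measurement absorbs a trait nobody meant to compare.

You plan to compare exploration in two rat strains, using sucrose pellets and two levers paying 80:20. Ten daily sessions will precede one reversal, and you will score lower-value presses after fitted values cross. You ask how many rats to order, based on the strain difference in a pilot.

Your score may likewise have a passenger, and more replicates only measure such a bias more precisely. Habit could act as charge or liquid depth does, making the more repetitive strain seem more curious. You might then size the whole study for the wrong effect.

After reversal, the lower-valued lever is usually the long-practised one, and habit can survive value relearning by dozens of trials, so crossover is no safeguard. In your rats this is a suspicion to check. In the pilot, split post-reversal presses by direction and look for runs on the old lever despite losses. Also score the pre-reversal plateau, where habit and value agree, and base your order on that cleaner measure and its variance.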